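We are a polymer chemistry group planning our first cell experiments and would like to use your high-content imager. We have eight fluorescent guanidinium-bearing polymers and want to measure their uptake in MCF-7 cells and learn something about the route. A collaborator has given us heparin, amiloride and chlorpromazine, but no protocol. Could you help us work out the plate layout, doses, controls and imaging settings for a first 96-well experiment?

I'd start with one polymer dose against all three inhibitors.

1. Seed 10,000 cells per well in a black, clear-bottomed plate two days ahead.
2. Give each polymer a row, with duplicates of polymer alone, heparin (100 µg/mL), amiloride (1 mM), chlorpromazine (20 µM), matched DMSO and no polymer.
3. Pretreat for 30 minutes, then add polymer at 5 µg/mL for one hour, serum-free, keeping inhibitors present.
4. Wash three times with 0.5 mg/mL heparin to strip surface polymer, then add Hoechst and a spectrally separate dead-cell stain.
5. Image live, since fixation redistributes polycations, at 40x confocal with nine fields per well and fixed exposures.

Compare intensity per live cell, corrected for each polymer's brightness. Inhibition by heparin suggests charge-dependent binding, amiloride macropinocytosis and chlorpromazine clathrin, though none is specific. A matching 4 °C plate tests energy dependence. Keep heparin in this large excess, since low doses may clump polycations into particles that cells endocytose. If it raises uptake, run a heparin dose series.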